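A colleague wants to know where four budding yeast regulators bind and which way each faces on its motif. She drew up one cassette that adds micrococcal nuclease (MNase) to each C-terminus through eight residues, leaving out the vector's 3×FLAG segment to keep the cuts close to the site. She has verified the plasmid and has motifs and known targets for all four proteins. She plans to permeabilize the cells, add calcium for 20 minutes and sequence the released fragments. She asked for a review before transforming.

Put the 3×FLAG segment back first. The linker has to carry MNase to the DNA, and eight residues can abolish cutting, probably when a folded domain holds the terminus too far away. Trimming need not sharpen anything either, since a flexible tail on the protein may set the reach.

1. Use about 33 mostly hydrophilic residues between factor and MNase: eight from the vector, then 3×FLAG with a few joining residues.
2. Inspect each protein's domains and tag the end held closest to DNA. If a tail or another domain intervenes, expect possible cuts on both flanks and consider the other end.
3. Test short linkers only beside the long one, protein by protein. If an expressed fusion does not cut, lengthen its linker before doubting that it binds.
4. Call sites and orientation about 30 seconds after adding calcium. Read orientation at strong motif matches (p < 0.001), since weak ones can lack asymmetry.
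5. Align sites by motif strand and average fragment ends per base over 100 bp windows. Multiply counts by genome size divided by mapped fragments, then subtract a free nuclear MNase control scaled the same way.
6. Look for roughly tenfold or greater enrichment at known sites over random regions, then compare flanks. One-sided cuts indicate orientation, while symmetric cuts leave it open. Cuts inside a bipartite motif may mark an exposed spacer.

The 20-minute sample is optional, and its poor-motif peaks need independent validation. They might be nonspecific cuts near real sites, which free MNase would not rule out. Put random sites through the same motif search and alignment, then compare DNA shape and distance to strong sites.

The evidence for this design is thin and does not separate linker length from composition, so treat 33 residues as a starting point.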